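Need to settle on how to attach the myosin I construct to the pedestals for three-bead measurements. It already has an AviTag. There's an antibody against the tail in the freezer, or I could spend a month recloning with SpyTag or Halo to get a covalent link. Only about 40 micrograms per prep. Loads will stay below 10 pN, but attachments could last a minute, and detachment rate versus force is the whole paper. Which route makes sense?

Use the AviTag. Below 10 pN, biotin-streptavidin typically lasts far longer than a minute. The antibody is riskier because its release could masquerade as actin detachment.

Confirm biotinylation with a streptavidin gel shift. Coat nitrocellulose pedestals with about 0.1 mg/mL streptavidin or neutravidin, block with 1 mg/mL BSA, then titrate myosin down from about 1 nM until at most one pedestal in five interacts. Frozen in single-use aliquots, 40 micrograms will go a long way.

Check that pedestals keep producing events after long, loaded attachments, since a failed anchor should silence them. Exclude any that bind only once, which may be adsorbed myosin pulling off and could happen with a covalent tag too. If they're common, check whether myosin on biotin-blocked pedestals does the same. I'd reclone with SpyTag only if repeat binders keep going quiet, or if the AviTag's position doesn't load the lever arm properly.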